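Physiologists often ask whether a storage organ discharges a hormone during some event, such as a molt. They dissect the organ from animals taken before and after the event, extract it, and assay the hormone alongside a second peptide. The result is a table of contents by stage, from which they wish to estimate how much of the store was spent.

Begin by immunolabeling both peptides in whole organs. A hormone confined to a small, easily torn region disappears with that region, while a widespread reference barely changes. In crab pericardial organs, which become fragile around the molt, such loss can mimic about 95% depletion of ecdysis-triggering hormone. A reference therefore vouches for recovery only if it sits where the target sits.

Inspect the hormone-rich regions before extraction, reject specimens on anatomy alone, and apply 1 − (after / before) to intact organs. Where completeness is unknown, report recovered amounts and possible tissue loss, without a percentage.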